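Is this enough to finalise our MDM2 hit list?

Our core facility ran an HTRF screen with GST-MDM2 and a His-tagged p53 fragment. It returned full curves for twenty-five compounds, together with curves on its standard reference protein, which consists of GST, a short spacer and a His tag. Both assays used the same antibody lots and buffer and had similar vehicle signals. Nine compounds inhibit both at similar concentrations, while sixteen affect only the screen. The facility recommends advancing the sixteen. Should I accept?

Best answer: Yes, accept the recommendation. What decides this is the composition of the reference protein. When a counter-screen uses the target itself with both tags attached, real binders may lower its signal, and those hits need to be held until they have been tested on tags alone. Your facility has already used tags alone. Its construct contains no MDM2, no p53 and no relative such as MDMX, so the ordinary interpretation applies.

Remove the nine, because their effect on the reference protein occurs at concentrations that account for their apparent activity in the screen. You do not need another counter-screen to justify that.

For the sixteen, measure direct binding to MDM2 lacking GST by SPR or thermophoresis. A flat reference curve does not reveal where a compound binds, so do not call them MDM2 ligands yet. Follow promising compounds with co-immunoprecipitation of the endogenous complex, dividing the partner signal by the amount of bait recovered, and then examine p53 pathway activity in cells.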